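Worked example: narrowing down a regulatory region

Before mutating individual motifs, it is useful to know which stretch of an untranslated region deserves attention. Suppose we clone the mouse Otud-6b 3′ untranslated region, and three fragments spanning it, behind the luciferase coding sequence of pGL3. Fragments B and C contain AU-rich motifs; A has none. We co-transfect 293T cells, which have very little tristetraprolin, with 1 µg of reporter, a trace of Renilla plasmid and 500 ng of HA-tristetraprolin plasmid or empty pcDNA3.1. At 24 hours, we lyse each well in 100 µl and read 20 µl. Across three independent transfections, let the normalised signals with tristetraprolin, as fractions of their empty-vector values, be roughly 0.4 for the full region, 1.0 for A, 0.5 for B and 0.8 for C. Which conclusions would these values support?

Tristetraprolin binds AU-rich elements and promotes deadenylation and decay, so a responsive insert lowers luciferase output. Renilla corrects for transfection efficiency, and comparing each reporter with its own empty-vector value removes baseline differences between inserts.

Might this much tristetraprolin suppress the reporter regardless of its insert? If so, A would fall too, since it shares the promoter, coding sequence and normalisation. It stays at 1.0, so the repression depends on the inserted sequence.

The values support repression of the full region by about 60%. Fragment B is sufficient for most of that response, falling by 50%, while A is unresponsive. C falls by 20%, a weak contribution whose reliability depends on the spread across transfections. The pattern fits the distribution of AU-rich motifs, although luciferase output alone does not demonstrate direct binding or separate decay from reduced translation. Mutate the motifs in B first, then confirm the effective mutations in the full region.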